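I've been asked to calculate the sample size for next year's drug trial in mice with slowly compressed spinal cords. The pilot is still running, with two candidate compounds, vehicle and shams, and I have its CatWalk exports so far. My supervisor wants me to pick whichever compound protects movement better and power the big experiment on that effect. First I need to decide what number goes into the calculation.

Ordinarily I'd use stride length, but a compound that preserves strength while increasing pain could produce short, guarded steps. I might power the trial around the wrong drug.

I'll request von Frey and tail flick tests with every remaining walkway session. My effect size will come from endpoint swim speed, since water unloads tender paws, and rotarod latency, both relative to shams. Rod training waits until then because it might double as rehabilitation. Support for the guarding explanation is thin, so I'll also check whether a non-sedating analgesic lengthens the strides.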